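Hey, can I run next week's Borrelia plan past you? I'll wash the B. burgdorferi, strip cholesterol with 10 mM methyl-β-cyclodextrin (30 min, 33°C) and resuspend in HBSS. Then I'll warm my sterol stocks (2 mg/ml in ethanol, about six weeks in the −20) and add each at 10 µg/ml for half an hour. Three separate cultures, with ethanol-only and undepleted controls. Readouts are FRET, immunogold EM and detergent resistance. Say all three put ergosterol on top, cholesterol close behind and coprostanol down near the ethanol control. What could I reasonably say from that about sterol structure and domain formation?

Following the sterol from the freezer onwards, the first place you could lose it is the stock. Ergosterol's conjugated diene makes it sensitive to light and oxygen, but six weeks in the dark at −20°C should cost little. Substantial oxidation would also weaken its ordering ability, so it would hardly put ergosterol on top. At worst you would be understating its lead. Warming should recover anything that crystallised in the cold, so just check that the stocks are clear.

Next it enters HBSS at roughly 25 µM, with 0.5% ethanol that your vehicle control covers. That is far above sterol solubility in water, so some will aggregate or stick to the tube, and the amount reaching the membrane may differ between sterols. This could easily account for a narrow gap between ergosterol and cholesterol. To explain coprostanol, though, delivery would have to fail almost completely for a molecule of very similar size and hydrophobicity to cholesterol, which is unlikely. TLC or GC of washed cells would let you compare them at known sterol content.

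Once in the membrane, some sterol could be converted to glycolipid, but half an hour in buffer leaves limited scope for that. Your readouts should mainly reflect added free sterol mixing with the remaining native lipids.

So you could reasonably say that ergosterol and cholesterol restore ordered domains in depleted B. burgdorferi, while coprostanol does so poorly, with the undepleted cells showing how complete the recovery is. Agreement across the three methods supports that well. It fits a requirement for a flat ring system that packs against acyl chains: all three have a 3β-hydroxyl, but coprostanol's cis A/B junction bends the molecule. I would treat ergosterol's small lead as provisional, and wouldn't assign it to one feature, since it differs from cholesterol in both the ring and the side chain.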